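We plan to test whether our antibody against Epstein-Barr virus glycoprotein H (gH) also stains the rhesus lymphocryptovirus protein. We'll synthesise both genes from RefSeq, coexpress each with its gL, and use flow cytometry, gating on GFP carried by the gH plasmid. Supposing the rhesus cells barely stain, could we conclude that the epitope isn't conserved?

Most people would ask about failed transfection, but your GFP gate handles that. The remaining assumption is that a protein built from a database entry will be present in normal amounts. Small errors in an entry are copied into the gene and can deplete its product, and scarce protein stains as faintly as unrecognised protein. Your rhesus cells are likely to be short of antigen, so you could reject an antibody that cross-reacts perfectly well.

The RefSeq rhesus gH contains a probable assembly error near residue 614, which keeps the frame but eliminates a cysteine and severely reduces expression. Overall identity conceals it. Compare your design at every residue with the independent long-read sequence from that strain, and use the resequenced version. Give both gH proteins the same extracellular tag and judge antibody staining relative to tag staining, because even the corrected protein may not match its counterpart's abundance.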